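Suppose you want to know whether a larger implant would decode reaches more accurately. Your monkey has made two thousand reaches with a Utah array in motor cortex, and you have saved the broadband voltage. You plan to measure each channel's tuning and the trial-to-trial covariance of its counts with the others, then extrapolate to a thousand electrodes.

Most people subtract the median, threshold and count, but leftover shared background can trigger separate electrodes simultaneously. The waveforms look normal, yet the correlations driving your extrapolation are inflated. So whiten across channels before thresholding. Decompose the filtered voltage covariance as EΛEᵀ and multiply the voltages by E(Λ + εI)^(−1/2)Eᵀ, where ε is a small stabilizer. Mark events beyond 3σ, recompute the covariance from the unwhitened voltage without them, and whiten afresh. Now detect, starting at −6σ. The evidence is thin, so confirm that excess submillisecond coincidences vanish while firing rates hold.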